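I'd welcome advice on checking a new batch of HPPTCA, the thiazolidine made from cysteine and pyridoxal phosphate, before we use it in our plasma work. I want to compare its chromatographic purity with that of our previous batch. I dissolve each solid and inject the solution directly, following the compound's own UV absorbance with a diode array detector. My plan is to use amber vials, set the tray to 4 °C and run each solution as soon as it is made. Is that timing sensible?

Yes, keep the solutions cold and run them promptly.

Early injection causes trouble when HPPTCA is measured as its derivative with the thiol label CMQT. In that assay, surplus label reacts with it only after acid precipitation, and the product takes roughly five hours at room temperature to build up. Your vials contain no label, and you are detecting the intact compound. There is no derivative to wait for, and standing on the bench would only let your material decompose and look less pure than it is.

1. Equilibrate the column and run a solvent blank before dissolving anything.
2. Prepare each batch at the same concentration in the same solvent, just before its run.
3. Store the vials dark at 4 °C, and replace any solution more than four hours old.
4. Inject both batches at a similar interval after dissolving them.
5. Compare the main peak's share of total peak area at the same wavelength, excluding peaks present in the blank.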